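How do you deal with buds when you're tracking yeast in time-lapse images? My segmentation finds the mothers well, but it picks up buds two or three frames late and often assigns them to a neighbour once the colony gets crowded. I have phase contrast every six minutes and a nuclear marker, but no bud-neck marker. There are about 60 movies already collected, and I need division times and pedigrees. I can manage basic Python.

I'd assign parentage from the nuclear marker and stop relying on early bud detection. At anaphase the mother's nucleus divides into the bud, which identifies the pair even in a crowd, so your existing movies should be enough.

1. Correct any drift, segment the nuclei with StarDist or a simple threshold, and link them with btrack or TrackMate with splitting enabled.
2. For each new nucleus, shortlist mothers within about one cell diameter. Favour the one whose nucleus just elongated towards it or lost integrated intensity. Anaphase spans only a few frames, so you won't always catch a bridge.
3. Reject candidates that divided within roughly the last 50 minutes, then resolve competing matches with scipy's linear_sum_assignment.
4. Measure division time from anaphase to anaphase, keeping daughters' first cycles separate because they run longer.
5. Flag close calls and check them in napari, since one wrong link corrupts a whole branch.

Tune this on two or three hand-annotated movies, including crowded frames, before running all 60. If late frames remain ambiguous, truncate the pedigrees there.

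If you also need bud emergence times, track backwards from each assigned daughter, or retrain Cellpose with tiny buds labelled. Should the nuclear signal prove too weak, try YeaZ for segmentation and Cell-ACDC for assisted mother and bud assignment.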